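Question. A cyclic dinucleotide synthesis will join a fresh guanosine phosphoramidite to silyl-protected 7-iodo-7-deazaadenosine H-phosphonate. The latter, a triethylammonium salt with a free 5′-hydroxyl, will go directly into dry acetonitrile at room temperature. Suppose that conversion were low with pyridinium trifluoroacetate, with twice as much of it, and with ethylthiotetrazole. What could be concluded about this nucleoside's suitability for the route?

Model answer. All three trials vary the promoter while sharing one starting form, which has bypassed a customary stage of preparation. Such a stage may accomplish more than its name suggests, including making a reactant soluble. When that is left undone, every trial can fail for the same physical reason, and their agreement says little about reactivity.

The bypassed stage here is detritylation with acid, followed by pyridine. The isolated salt is poorly soluble in acetonitrile, so much of it is unavailable whichever activator is chosen. Calling the hydroxyl too hindered would discard a usable building block. The results would show only that this salt couples badly under these conditions.

The treatment should be kept although no DMT group remains, since it lets this material dissolve better and couple without added activator. It probably generates the H-phosphonic acid and leaves pyridinium dichloroacetate to activate the amidite. For a fair test, stir the salt in dichloromethane with 10 equivalents of water and about 9 of dichloroacetic acid for 10 minutes, then add 18 of pyridine. Evaporate and co-evaporate three times with anhydrous acetonitrile, without washing. Confirm dissolution at about 0.4 M, add 1.3 equivalents of amidite to reach 0.1 M, and after 10 minutes look for the phosphite triester near 140 ppm by phosphorus NMR.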